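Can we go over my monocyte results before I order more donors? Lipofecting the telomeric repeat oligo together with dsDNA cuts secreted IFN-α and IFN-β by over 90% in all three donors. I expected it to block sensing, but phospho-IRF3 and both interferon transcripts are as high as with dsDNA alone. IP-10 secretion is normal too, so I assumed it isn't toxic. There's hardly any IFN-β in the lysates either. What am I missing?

My best bet is a global translation shutdown, with protein degradation next. Lipofected G-rich DNA can stall translation and kill monocytes while IP-10 mRNA keeps being translated, so normal IP-10 doesn't show they are healthy. The mechanism is unknown, and your sequence needs testing. Empty lysates argue against blocked secretion, provided dsDNA-only lysates give a clear signal.

Before ordering more donors, use one to compare untreated cells, dsDNA alone, and dsDNA plus your oligo or an equal mass of a chemistry-matched control with thymines replacing the guanine runs:

1. Measure viability and interferon at 4, 8 and 20 hours.
2. At 6 hours, pulse with 1 µg/ml puromycin for ten minutes and blot for it against total protein. A weaker smear indicates global shutdown.
3. If it drops, run polysome qPCR at 8 hours, in THP-1 cells if numbers are short. IFNB1 shifting lighter while CXCL10 (IP-10) shifts heavier indicates selective escape.

If translation is normal, test degradation with brief MG132 treatment. For assay interference, add oligo plus lipid to saved dsDNA-only supernatant and reassay. Preserved reporter cell activity or phospho-STAT1 would also suggest interferon is present but being missed.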